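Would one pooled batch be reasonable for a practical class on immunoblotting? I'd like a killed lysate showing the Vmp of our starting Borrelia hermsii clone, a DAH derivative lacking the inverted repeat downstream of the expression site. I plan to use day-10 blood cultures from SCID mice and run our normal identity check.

Pool the day-10 cultures as you intend, keeping your normal identity check. With wild-type DAH I would advise typing each one first, because it switches Vmp even without antibody, and a large inoculum usually yields mixed cultures by then. Your clone's missing inverted repeat makes it defective in switching. It still produces Vmp and types as the founder after ten days in SCID mice, so an earlier bleed or a time course would add nothing useful for this class. Go ahead with one batch of lysate.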